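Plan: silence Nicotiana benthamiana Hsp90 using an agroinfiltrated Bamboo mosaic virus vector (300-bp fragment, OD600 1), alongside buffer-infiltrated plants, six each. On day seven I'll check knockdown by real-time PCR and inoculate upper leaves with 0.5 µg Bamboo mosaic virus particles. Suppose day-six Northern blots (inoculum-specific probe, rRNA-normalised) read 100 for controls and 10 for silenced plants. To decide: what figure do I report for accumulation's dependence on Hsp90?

Let's write down what each group has experienced by day seven. Our controls have seen only buffer. Our silenced plants have seen Agrobacterium, an Hsp90 fragment and a week of infection with Bamboo mosaic virus, the very virus we then use to challenge them.

Could that history produce a tenfold drop by itself? Agrobacterium triggers some defence, but in distant upper leaves we would expect a modest effect. The vector is a much bigger problem. It silences Hsp90 by provoking small RNAs against its own genome, and most of that genome is shared with our inoculum. The upper leaves are therefore primed to destroy the incoming RNA, and cells already occupied by the vector can exclude a second infection. This is classic cross-protection, which can readily reduce accumulation tenfold or more. Wherever the vector has spread well enough to silence Hsp90, we should expect protection too.

Do our checks help? The inoculum-specific probe keeps vector RNA out of the signal, but it cannot tell us why the challenge did poorly. Real-time PCR confirms knockdown without showing that knockdown caused the drop. A vector carrying an irrelevant insert would probably also read far below the buffer plants, perhaps so low that we would have little room left to detect an Hsp90 effect.

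So we have no figure to report for Hsp90 dependence. The 90% reduction describes the whole pretreatment, and cross-protection could explain all of it, even though Hsp90 may really contribute. We should repeat the silencing with an unrelated vector, such as tobacco rattle virus, and compare it with the same vector carrying a similarly sized GFP fragment. Once knockdown is confirmed, we challenge matched leaves before Hsp90 loss badly damages them, and report accumulation relative to that vector control.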